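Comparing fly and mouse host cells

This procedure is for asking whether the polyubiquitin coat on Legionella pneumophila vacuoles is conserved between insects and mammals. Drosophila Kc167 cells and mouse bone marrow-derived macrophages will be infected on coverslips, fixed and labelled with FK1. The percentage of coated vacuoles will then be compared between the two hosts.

1. Establish that you can see a coat in each host before comparing them. Intact mouse macrophages show it well, but one lab describes bright cytosol concealing it in Kc167 and U937 cells. Other labs see it in intact U937 cells, and Kc167 remains unsettled. A concealed coat would look like a species difference.
2. Infect each host with wild-type and, separately, dotA bacteria for 1–2 hours. The translocation-defective mutant provides the negative control.
3. Stain intact cells, adding a secondary-only coverslip, and use identical, unsaturated settings so that brightness is comparable.
4. Diagnose any failure, because the remedies differ. A bright secondary-only sample calls for better blocking or imaging. Dim cells without rings call for checking antibody, permeabilization and infection. If FK1 background obscures the wild-type sample, try vacuoles isolated from postnuclear supernatants of both infections.
5. Count at least 100 vacuoles per replicate wherever wild-type rings are clear and dotA is near zero, preferring intact cells because isolation may lose fragile vacuoles. Enter a failing host as not assessable, and judge conservation once both pass.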